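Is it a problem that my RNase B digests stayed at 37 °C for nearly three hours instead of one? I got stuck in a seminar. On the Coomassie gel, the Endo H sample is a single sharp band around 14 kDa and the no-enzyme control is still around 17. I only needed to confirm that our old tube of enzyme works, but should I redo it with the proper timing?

No, there's no need to redo it. Your Endo H works. RNase B carries a single high-mannose glycan, and removing it takes the protein from about 17 kDa to about 14, just as you saw.

Three hours is a perfectly normal incubation, and these digests are often left overnight. The single sharp band shows that digestion was complete without noticeable proteolysis, and the unchanged control shows that the time at 37 °C didn't cause the shift.

The only thing you can't tell is whether the tube retains its full activity, since a weakened enzyme had longer to finish. If you later rely on a one-hour digest, run RNase B alongside your samples. For now, note the actual incubation time, write the test date on the tube and carry on using it.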